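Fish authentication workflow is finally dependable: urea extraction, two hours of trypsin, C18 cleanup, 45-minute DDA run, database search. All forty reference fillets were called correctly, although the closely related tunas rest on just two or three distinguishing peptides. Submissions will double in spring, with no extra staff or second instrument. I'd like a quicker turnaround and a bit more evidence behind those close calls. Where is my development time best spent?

Spend it on a short targeted PRM method, keeping the preparation as it is. A 10 to 15 minute gradient should roughly double throughput and measure the tuna markers in every run.

Mine your reference data and tuna sequences for more markers, aiming for three to five per difficult species where they exist, plus shared peptides as digestion controls. Check specificity across relatives and several authenticated individuals, then buy heavy standards for the deciding peptides so calls rest on coelution and fragment ratios.

Fix your acceptance criteria and validate blind on the forty fillets plus independent tunas, with blanks for carryover. Keep DDA for unexpected species and send unresolved tunas for DNA sequencing. If submissions vary too widely for a panel, choose short-gradient DIA instead.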